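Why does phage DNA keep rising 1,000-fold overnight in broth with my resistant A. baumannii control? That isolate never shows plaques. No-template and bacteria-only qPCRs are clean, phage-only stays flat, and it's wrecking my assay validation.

Your phage is most likely replicating, since your controls rule out the obvious artefacts and some isolates support growth in broth without forming plaques. The other main possibility is a susceptible subpopulation, such as capsule variants, or a contaminating strain.

Titre filtered supernatants from time zero and overnight on the propagation host. A matching PFU rise confirms productive infection, while flat PFU suggests DNA replication without infectious progeny. Plate on the control isolate too, where new plaques would suggest a host range mutant.

Meanwhile, restreak twice and test five colonies separately. If only some or none amplify phage, the culture was probably mixed. If all do, replace the control with an isolate or receptor mutant showing no rise in either DNA or PFU, and report this one as discordant between methods.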